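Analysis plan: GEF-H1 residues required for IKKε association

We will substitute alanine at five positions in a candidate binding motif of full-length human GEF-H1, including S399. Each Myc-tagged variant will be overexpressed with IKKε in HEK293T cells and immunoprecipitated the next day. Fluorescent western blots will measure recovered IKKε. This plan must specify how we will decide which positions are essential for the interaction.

Loss of IKKε from a single mutant will not establish necessity. In these cells, S399A abolishes detectable binding at least partly by raising inhibitory S886 phosphorylation, and S399A/S886A binds.

Each substitution will therefore be run alone and combined with S886A, alongside wild type and S886A in the same experiment. Precipitates will be probed for Myc, IKKε and phospho-S886, with the last two signals divided by Myc. Singles will be compared with wild type. Doubles will be compared with S886A, since that change increases binding by itself.

We will interpret lost binding as follows.

- Increased phosphorylation, with a double that matches S886A, will point to regulation.
- Partial recovery will mean that the residue is dispensable but may contribute.
- Recovery without increased phosphorylation will suggest compensation for a separate defect.
- No recovery will leave lost contact, misfolding and another regulatory site open.

Any position whose double mutant binds reproducibly above a no-bait control will be excluded from the list of essential residues.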